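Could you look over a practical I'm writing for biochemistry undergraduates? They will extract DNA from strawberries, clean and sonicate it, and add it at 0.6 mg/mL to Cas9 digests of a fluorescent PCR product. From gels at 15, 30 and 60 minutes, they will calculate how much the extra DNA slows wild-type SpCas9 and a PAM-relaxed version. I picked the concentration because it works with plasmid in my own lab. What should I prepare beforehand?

Find a working dose for the strawberry DNA itself. Fragmented genomic DNA can suppress cutting much more severely than an equal weight of plasmid. Your class might see three equally faint wild-type bands and no variant product, and neither pattern gives a rate. Wild-type can finish its fast phase early with most substrate still uncut.

Rehearse with no added DNA and with 0.01, 0.05, 0.2 and 0.6 mg/mL, keeping strawberry and plasmid in separate tubes. Have 10 nM substrate already mixed in when you add 100 nM Cas9–guide complex. Take samples at 10 and 30 seconds, then at 1, 3, 10, 30 and 120 minutes. Where nothing appears, reduce the DNA first. Pick a class dose that gives readable bands with both proteins.

Have students fit the cleaved share of each lane to Y = A(1 − exp(−kt)), estimating A as well as k, so they report both how much was cut and how fast.

I am extrapolating from sheared salmon DNA, so rehearse with the students' exact extraction and sonication procedure.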